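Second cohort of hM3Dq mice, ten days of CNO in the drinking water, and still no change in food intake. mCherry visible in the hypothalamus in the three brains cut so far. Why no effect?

I'd suspect the dosing first, since mCherry doesn't prove activation. Wash out for several days, then give 1 mg/kg CNO intraperitoneally against saline and measure intake at 1, 2 and 4 hours. Use fed mice in daytime if you expect more eating, and dark onset if less. Perfuse 90 minutes after a final dose and stain for Fos.

1. If feeding changes, oral exposure was too low, or desensitisation or compensatory eating hid the effect. Check day one's intake, and supply about 5 mg/kg/day, made fresh daily, or switch to injections.
2. If mCherry cells lack Fos, try fresh CNO or 0.1 mg/kg deschloroclozapine, and confirm the virus isn't mCherry-only.
3. If Fos appears without a feeding change, map each injection. You may have missed the nucleus, or these cells may not control intake.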